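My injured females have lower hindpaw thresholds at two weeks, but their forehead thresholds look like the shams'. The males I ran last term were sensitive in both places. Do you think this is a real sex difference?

It could be, but my bet is a cohort or testing difference, because sex and term changed together. The hindpaw result suggests that the mice were injured, so I'd concentrate on the forehead.

First, compare raw baseline and sham forehead thresholds across the two cohorts. If the female shams are already low, you may have no room to see a drop, and more habituation and finer filaments should help. If both groups sit at the cutoff, check the filaments, placement and scoring. A change of tester, room or restraint can also affect the face more than the paw.

Next, consider timing. Facial sensitivity often resolves within about two weeks of a mild injury, so you may have missed it, and any earlier measurements will tell you. Also compare righting times and body weights, since identical settings can injure lighter females differently. If you use repeated rotational impacts, ink the piston to check that smaller mice are still hit over bregma. In males, hits a few millimeters forward can delay righting as usual yet leave facial thresholds near sham, though this is uncertain in females.

With the mice you have, repeat the forehead test blind after a couple of rest days. If it is still normal and your protocol allows, challenge both injured and sham mice with about 15 minutes of bright light or a low nitroglycerin dose, commonly 0.1 mg/kg intraperitoneally, then test hourly for three hours. A drop only in injured mice would point to latent sensitization. Take a fresh baseline that morning, and do this after your other endpoints, because the challenge can alter later responses.

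To settle it, run both sexes together with the same impact site, their own shams and one blinded tester. Habituate for three days, then test forehead and hindpaw at baseline and days 1, 3, 7 and 14, cleaning the equipment between sexes. Ten to twelve per group is a starting point, but power it for the sex by injury interaction, which usually needs more. Significance in one sex and not the other doesn't establish a difference.

For now, report that the females showed hindpaw hypersensitivity without detectable forehead hypersensitivity at two weeks.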